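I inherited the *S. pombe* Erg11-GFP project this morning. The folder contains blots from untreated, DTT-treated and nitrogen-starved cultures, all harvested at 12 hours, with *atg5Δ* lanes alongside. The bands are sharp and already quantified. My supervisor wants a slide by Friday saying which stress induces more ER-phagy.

A quick plot of free GFP could put these stresses in the wrong order. DTT can inhibit the vacuolar proteases that release GFP, and my *atg5Δ* lanes can't expose that. Reversal is thinly documented, so I'll check directly. I'll repeat the treatments in fusion-defective *fsc1Δ* cells and use electron microscopy to count autophagosomes enclosing membrane rings, per cell, in over 50 cells each. With budding yeast I'd image vacuolar delivery instead, because DTT bypasses autophagosomes there. Friday's slide will show processing and leave the ranking open.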